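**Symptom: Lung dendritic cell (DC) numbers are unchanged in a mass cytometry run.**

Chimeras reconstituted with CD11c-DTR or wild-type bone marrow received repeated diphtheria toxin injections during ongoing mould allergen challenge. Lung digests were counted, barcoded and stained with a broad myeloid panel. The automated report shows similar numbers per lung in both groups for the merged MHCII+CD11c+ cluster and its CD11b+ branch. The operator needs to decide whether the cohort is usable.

Rejecting this cohort could discard a successful depletion. CD64+ inflammatory DCs can exceed control numbers during repeated dosing, completely concealing conventional DC losses in both clusters.

Recluster, removing macrophages by combined markers rather than CD64 alone. Separate XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs. Convert frequencies to cells per lung, then compute 1 − (mean DTR count / mean control count) for each. Losses in both conventional subsets support depletion despite flat totals. Evidence for the offset comes from one model, so check for the inflammatory gain in your chimeras.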